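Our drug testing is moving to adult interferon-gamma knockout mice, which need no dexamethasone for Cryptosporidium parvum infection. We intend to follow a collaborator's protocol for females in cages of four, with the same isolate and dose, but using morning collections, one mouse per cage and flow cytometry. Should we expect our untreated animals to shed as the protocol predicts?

Two of your choices concern how you observe the mice, but the third changes how they live. Expected values carry over only as far as the conditions that produce them, and companionship may be one of those conditions.

It matters in dexamethasone-treated adults, where living alone cuts the proportion shedding from nearly all to a little over half, and greatly lowers counts. With the cause unknown and knockouts untested, I can only suspect that yours will fall below the forecast. If so, real drug effects would be harder to see.

I would retain the cages of four, so that isolation has no chance to weaken your controls. Assign treatments by cage, analyze accordingly, and collect from each marked mouse during about ten minutes in a clean beaker. Should you need single cages, first run untreated knockouts both ways, comparing frequency and intensity of shedding, and size the trial from the housing you will actually use.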